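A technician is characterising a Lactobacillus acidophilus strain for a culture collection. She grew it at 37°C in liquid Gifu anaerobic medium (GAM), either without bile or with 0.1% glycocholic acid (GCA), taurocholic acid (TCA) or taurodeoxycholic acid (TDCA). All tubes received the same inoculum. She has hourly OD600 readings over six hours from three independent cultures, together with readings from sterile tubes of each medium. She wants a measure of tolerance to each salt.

An OD600 series describes a culture provided that each withdrawn sample represents the whole tube. In GAM, that can fail with 0.1% glycodeoxycholic acid (GDCA), which, on limited evidence, can gradually solidify the culture and is better used at 0.05%. Her salts are GCA, TCA and TDCA. All three remain usable at 0.1%, including TDCA with its deoxycholate core, so the ordinary calculation applies to the data she has.

1. Start with what the instrument sees. Within its linear range, a reading is R = B + kN, where B is the background from the medium and cuvette, N is the cell concentration and k describes how strongly the cells scatter light.

2. Remove the background. A sterile tube has N = 0, so its reading supplies B. Subtract the blank for the same medium and hour to obtain D = R − B = kN. If a dense sample was diluted, subtract an equally diluted blank and multiply by the dilution factor.

3. Account for normal growth. The bile-free culture began with the same inoculum, so its corrected reading shows how turbid the treated culture would have become without the salt.

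4. Take the ratio at each hour, P = 100 × D(treated) / D(control). If the cells scatter similarly in both tubes, k cancels, and P approximates the treated cell concentration as a percentage of the control.

5. Calculate P separately for each independent culture against its own control. Plot the mean and standard deviation over time, remembering that early ratios are noisier because both readings are small.

6. Interpret the curves. Values near 100 indicate little effect, while falling values mean that the treated culture is dropping behind its control.

She can report P as relative turbidity at 0.1% of each salt. Dead cells also scatter light, so a statement about killing would require colony counts.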